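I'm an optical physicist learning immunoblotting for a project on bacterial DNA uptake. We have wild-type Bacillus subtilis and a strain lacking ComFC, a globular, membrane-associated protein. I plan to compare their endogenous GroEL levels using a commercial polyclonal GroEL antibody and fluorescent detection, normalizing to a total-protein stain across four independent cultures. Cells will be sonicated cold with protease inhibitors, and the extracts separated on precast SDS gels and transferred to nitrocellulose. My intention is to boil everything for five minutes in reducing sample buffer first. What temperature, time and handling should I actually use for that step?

The main reason to avoid boiling is that very hydrophobic proteins with several membrane-spanning segments can aggregate in hot SDS and fail to enter the gel. The protein being detected here is GroEL, a soluble chaperonin whose rings readily separate into subunits of about 60 kDa when heated in SDS. The membrane association of ComFC has no bearing on that behaviour. Aggregation of a few other membrane proteins should barely affect the total-protein stain and should be similar in both strains.

The extract could also change while it waits. Bacillus subtilis makes plenty of proteases, and some can keep digesting unfolded proteins in SDS at room temperature. Cold sonication with inhibitors makes this risk small, and prompt, strong heating reduces it further, which favours boiling over a long, mild incubation. Heat itself can cleave susceptible peptide bonds, but little cleavage is expected in five minutes. Loss of antibody recognition is also unlikely, since a polyclonal antibody sold for blotting normally recognizes several sites on the unfolded protein.

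The intended treatment is therefore very likely to work as it stands. Mix the cold extracts with reducing SDS sample buffer to its working concentration, then heat them straight away in closed tubes at 95 to 100°C for five minutes. Let them cool to room temperature, spin briefly to collect the condensation, and load equal amounts of protein. If the precast system specifies an LDS sample buffer, use its standard ten minutes at 70°C instead.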